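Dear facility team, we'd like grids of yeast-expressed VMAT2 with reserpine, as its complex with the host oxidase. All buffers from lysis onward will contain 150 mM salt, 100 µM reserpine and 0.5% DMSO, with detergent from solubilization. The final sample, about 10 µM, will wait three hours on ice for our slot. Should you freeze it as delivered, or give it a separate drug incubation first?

Users often worry about DMSO spoiling contrast, but half a percent is rarely troublesome.

When a ligand first goes in at lysis, we ask whether it is being trusted to last, since behaviour in membranes may not carry into detergent. Reserpine can be absent from VMAT2 after drug-free purification, and a larger host-associated particle is no sign that it stayed. Accounts from different labs conflict, and it's unknown whether the drug washes out or never binds.

Either explanation needs the supply to stop before the protein is pure, and yours never stops. Your purified transporter will sit for hours in excess reserpine, which can bind it without a gradient. Another incubation would merely repeat that.

We'll freeze it as delivered. Bring it in its final buffer, and make the normal check for ligand density before modelling.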